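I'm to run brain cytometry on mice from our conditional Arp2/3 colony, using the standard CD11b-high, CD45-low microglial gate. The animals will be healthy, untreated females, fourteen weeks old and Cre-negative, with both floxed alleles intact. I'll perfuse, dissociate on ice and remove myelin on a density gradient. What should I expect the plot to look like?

I'll be recognising cells by a surface protein, which can mislead when an insult makes the worst affected stop showing it. This colony brings that to mind, because developmental Arp2/3 loss can leave reactive microglia CD45-low while a subset drops so far in CD11b that the usual gate misses it.

But that requires the deletion to have happened. These mice have no Cre and their alleles are intact, so they make Arp2/3, and nothing else is injuring their microglia. I expect a single CD11b-high, CD45-low cloud, with a small number of other leukocytes higher on CD45. I'll select live singlets and use the standard gate as planned.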